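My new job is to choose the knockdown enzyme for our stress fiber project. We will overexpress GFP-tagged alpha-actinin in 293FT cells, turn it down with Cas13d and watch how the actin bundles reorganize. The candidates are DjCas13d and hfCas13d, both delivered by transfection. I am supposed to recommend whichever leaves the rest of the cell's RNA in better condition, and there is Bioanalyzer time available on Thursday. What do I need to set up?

Thursday's run is tempting, but it would most likely give me a draw. Our target will be abundant, and that is when DjCas13d upsets hundreds of genes with the ribosomal peaks still looking perfect. hfCas13d is much gentler on the transcriptome. I could not even reject it for showing fragments, since it can do that while being the cleaner enzyme, though the evidence stops at one guide.

What I need most is a bystander whose loss I can measure. With an overexpressed target, untargeted mCherry puts these enzymes in the same order as RNA-seq. My GFP is on the target, so it only tells me about knockdown.

First, I will use enzyme-2A-mCherry constructs at equal plasmid mass. DjCas13d makes less protein under those conditions and still causes more disruption.

Second, I will set up four conditions, giving each enzyme either the actinin guide or a non-targeting guide, with the actinin plasmid throughout.

Third, at 48 hours I will confirm that GFP has fallen, then express each enzyme's mCherry signal as a fraction of its own non-targeting value. A dip with hfCas13d would be no surprise, as certain guides cause one. The question is which enzyme loses more.

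Fourth, I will sequence the favorite and its non-targeting control in triplicate, aiming for 25 million reads a sample. That shows the extent of the disturbance, though it lumps direct cutting together with knock-on effects.

Could I blot for guide-dependent loss of the enzymes themselves instead? Usually both drop or neither does, so that gains me little. A blot is useful if we want knockdown compared at matched protein, where I would try 3.5-fold less hfCas13d plasmid plus filler DNA. I cannot assume my collateral ranking would carry over to that dose.

I will recommend the enzyme that gives enough knockdown and retains more mCherry, with the sequencing having the last word.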